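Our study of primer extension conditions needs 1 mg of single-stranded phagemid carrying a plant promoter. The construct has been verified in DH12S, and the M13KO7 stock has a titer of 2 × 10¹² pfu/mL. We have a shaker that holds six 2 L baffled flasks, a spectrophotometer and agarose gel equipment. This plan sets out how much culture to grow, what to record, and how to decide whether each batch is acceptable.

The planning quantity will be the number of cells present when helper is added, since this governs yield. Overnight biomass is a poor guide. Infection at OD600 0.05–0.1 produces several times less than infection near 0.6, and expanding an infected culture can leave no detectable product.

1. We will grow four flasks, each containing 200 mL of selective 2xYT, at 37 °C and 225 rpm. Good flasks can supply over 300 µg apiece. Any increase will come from extra flasks, to preserve aeration.
2. At OD600 0.6, we will record the cell count as OD600 × 8 × 10⁸ × mL and add five pfu per cell. This is 4.8 × 10¹¹ pfu, or 240 µL, per flask. Higher doses offer no benefit.
3. Cultures will stand for 30 minutes, shake for 90 minutes, receive kanamycin to 75 µg/mL, and shake overnight. No production flask will be diluted.
4. Particles from 1 mL of each will be treated with 100 µg of proteinase K in 50 µL of TE with 0.1% SDS for one hour at 42 °C. Acceptance requires a strong phagemid band on 0.7% agarose, and a faint helper band above it is allowed. Weak batches will prompt a review of infection density first.
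5. Accepted supernatants will be cleared, filtered, and precipitated at 4 °C for at least an hour using 0.2 volumes of 30% PEG-8000 in 3 M NaCl.
6. Pelleted particles will be heated in 2% SDS for 20 minutes at 70 °C, mixed with plasmid-kit neutralization buffer, and clarified. Each flask's lysate will pass through a suitably rated anion-exchange column, because silica or phenol-chloroform alone can compromise second-strand synthesis.
7. We will report mass per flask and pool batches with A260/A280 near 1.8.

Support for these density and dilution effects is narrow, and laboratories disagree. We will therefore first apply step 4 to small cultures infected early, infected at 0.6, or infected at 0.6 and then diluted, holding multiplicity constant.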